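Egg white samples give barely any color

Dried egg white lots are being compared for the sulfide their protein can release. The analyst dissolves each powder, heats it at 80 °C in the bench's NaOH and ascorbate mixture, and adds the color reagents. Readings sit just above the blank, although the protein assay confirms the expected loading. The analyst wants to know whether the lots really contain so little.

Hot base is sufficient to drive sulfide out of protein, so the reducing agent is unnecessary. In this particular mixture it is also the leading suspect, because ascorbate greatly diminishes the response of serum albumin, for reasons still unclear. Egg white may differ, so confirm the effect in paired tubes with and without it.

Prepare a fresh reaction containing only 50 µL sample (0.5 mg protein), 100 µL of 0.4 M trisodium phosphate, 50 µL of 0.5 M SDS and 15 µL of 10% zinc acetate. Phosphate yields about as much as NaOH with less variation. Zinc has to catch sulfide as it forms, and adding it after incubation makes readings about fivefold lower.

Agitate the closed tubes at 95 °C for 45 minutes. To remain at 80 °C, begin with 60 minutes and test longer times until the yield stops rising. Wash the precipitate before developing the color. A serum albumin control should approach 270 µmol/g, and a spike should be recovered, before any lot is declared low in alkali-labile sulfur.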